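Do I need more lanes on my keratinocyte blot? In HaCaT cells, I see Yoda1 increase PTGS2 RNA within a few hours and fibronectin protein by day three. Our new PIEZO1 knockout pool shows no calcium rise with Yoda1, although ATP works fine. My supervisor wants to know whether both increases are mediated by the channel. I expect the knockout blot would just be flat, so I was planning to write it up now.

Best answer: People usually reason that no calcium means nothing downstream, but that overlooks what else a compound can do in three days. Your blot may indeed be flat, since deleting PIEZO1 often removes responses as late as day four. It could also retain much of the increase despite a reduced RNA response. Reports conflict, so run the lanes and see.

Use four conditions at each harvest: scrambled and knockout cells, each with vehicle or Yoda1. Cover several concentrations and repeat independently at least three times. Work with low-passage, genotyped cells, and reconfirm the missing calcium signal at every passage, including your highest concentration.

Then work out R = log(Yoda1/vehicle in knockout) / log(Yoda1/vehicle in scrambled), once for PTGS2 and once for fibronectin. Full dependence gives zero and independence gives one. Include error estimates and an experiment-matched test of the genotype-by-treatment interaction. Claim mediation where the control response is large and R is small, and corroborate it with siRNA.

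If fibronectin still rises, don't label that off-target yet. Pools can contain cells with working channels, so try validated null clones first.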